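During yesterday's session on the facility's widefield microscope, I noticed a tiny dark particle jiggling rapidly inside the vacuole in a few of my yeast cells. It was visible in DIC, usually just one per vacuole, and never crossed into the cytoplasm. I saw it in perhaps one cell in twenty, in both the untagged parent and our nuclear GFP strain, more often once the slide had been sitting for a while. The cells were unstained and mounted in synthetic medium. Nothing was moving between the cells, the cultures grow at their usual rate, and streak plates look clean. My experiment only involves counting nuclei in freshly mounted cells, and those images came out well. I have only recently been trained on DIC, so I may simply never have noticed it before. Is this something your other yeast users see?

Yes, this is a familiar sight in yeast, and it is almost certainly what is called a dancing body. These are dense granules, generally attributed to polyphosphate, that bounce around in the vacuole by Brownian motion. DIC makes them easy to spot, and they often become more common as cells sit under a coverslip.

Nothing you describe suggests contamination, and seeing them in the parent shows that the GFP tag isn't responsible. They won't affect your nuclear counts, so keep your images and carry on using fresh mounts, making a new slide every 10 to 15 minutes during longer sessions.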